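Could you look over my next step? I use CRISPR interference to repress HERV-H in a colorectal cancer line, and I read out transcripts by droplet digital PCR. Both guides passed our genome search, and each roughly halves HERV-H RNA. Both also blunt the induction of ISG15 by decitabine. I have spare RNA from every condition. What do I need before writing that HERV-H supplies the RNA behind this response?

You need to know which other retroviral families fell. Their promoters can respond to interferon and NF-κB, so removing one source of stimulatory RNA might quiet the rest. Both guides would trigger that feedback, and a genome search cannot foresee it.

Pick about five families that decitabine induces in your line, including distant ones with no guide match. Cluster each family's aligned copies and put primers in conserved regions, checking that they cannot amplify HERV-H. Assay your spare RNA for each guide, with and without drug, alongside no-reverse-transcriptase controls.

Divide each family's concentration by that of your reference genes, then by the same ratio in the matching non-targeting control. A family counts as spared only when the confidence interval on this fraction excludes a meaningful decline.

If others decline, write that targeting HERV-H lowered several families and weakened ISG15 induction. If they hold, claim specificity among those assayed. The evidence for such spread is thin and comes from hairpins, and feedback is unproven, so let your own droplets settle whether it happens here.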